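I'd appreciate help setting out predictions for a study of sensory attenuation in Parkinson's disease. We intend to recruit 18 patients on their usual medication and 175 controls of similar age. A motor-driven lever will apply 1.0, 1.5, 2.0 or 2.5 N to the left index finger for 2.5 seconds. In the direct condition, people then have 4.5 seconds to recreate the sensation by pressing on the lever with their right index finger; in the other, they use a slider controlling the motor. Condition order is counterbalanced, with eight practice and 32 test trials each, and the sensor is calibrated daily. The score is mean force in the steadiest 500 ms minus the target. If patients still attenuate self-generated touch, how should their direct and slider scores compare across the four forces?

Let's start with what the left finger feels. When we press on it through the lever, the brain predicts the touch and attenuates it, so we push harder to match the target. With the slider, that natural link between movement and touch is missing, and we match more accurately.

Could fatigue hide the difference? Patients would need to lose a sizeable part of their overshoot, roughly several tenths of a newton, within seconds. We're asking for only a few newtons, a small fraction of finger strength, with release between trials. They are medicated, the order is counterbalanced, and choosing the steadiest 500 ms favours a plateau over a decline. Fatigue should therefore contribute little, even at 2.5 N.

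So we predict positive direct scores that exceed slider scores at all four forces, with a gap of very roughly 0.5 to 1 N. Slider scores should lie near zero, perhaps slightly positive at 1.0 N and negative at 2.5 N as responses drift towards the middle of the range. The gap needn't be identical at every force, but it should persist. We take each person's direct minus slider score as their attenuation and compare that with controls.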